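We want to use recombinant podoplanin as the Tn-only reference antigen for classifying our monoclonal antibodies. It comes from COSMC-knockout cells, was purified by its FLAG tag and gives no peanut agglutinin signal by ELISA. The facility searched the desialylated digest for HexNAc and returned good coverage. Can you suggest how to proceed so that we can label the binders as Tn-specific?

First establish what the antigen carries. Losing the chaperone COSMC leaves the synthase gene intact, and minor core 1 can escape the ELISA, so an apparent Tn binder might recognize Gal-GalNAc. Findings vary between labs, so test your lot. Have the spectra searched again with Hex1HexNAc1 (+365.1322 Da) alongside HexNAc (+203.0794 Da) on Ser/Thr, allowing mixtures, and confirm hits with m/z 366.140 and electron-transfer fragmentation. Since your reference must lack core 1, make it in C1GALT1-knockout cells and verify it by MS before classifying antibodies.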